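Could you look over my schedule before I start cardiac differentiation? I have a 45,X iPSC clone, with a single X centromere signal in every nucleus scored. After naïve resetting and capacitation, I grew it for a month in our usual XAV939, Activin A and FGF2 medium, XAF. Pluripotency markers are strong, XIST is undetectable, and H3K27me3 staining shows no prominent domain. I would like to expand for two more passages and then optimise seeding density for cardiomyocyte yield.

Your schedule can stand. XAF is a concern when reset, capacitated cells carry an inactive X, because XIST and the H3K27me3 domain can be lost sooner than in E8. Your clone has only one X, which stays active, so those negative results are expected and give no reason to switch media.

Complete the two passages, freeze backup vials, and run your routine karyotype and mycoplasma checks. Then seed several densities, repeat across independent differentiations, and choose the density that gives the most cardiac troponin T-positive cells.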